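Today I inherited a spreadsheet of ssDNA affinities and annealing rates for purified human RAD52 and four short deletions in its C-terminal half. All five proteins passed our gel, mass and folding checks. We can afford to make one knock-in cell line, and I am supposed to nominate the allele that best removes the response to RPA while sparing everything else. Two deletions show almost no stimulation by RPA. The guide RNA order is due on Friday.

I cannot pick an allele from this ranking yet. C-terminal deletions can push RAD52 from open rings toward closed ones, which pass the same quality checks but can lack RPA stimulation and bind ssDNA about an order of magnitude less tightly. Closure might even be an overexpression artifact. We could spend months editing cells for a defect that exists only in our purified protein.

The evidence covers few deletions and is inconsistent across labs, so I will test our five stocks before ordering. Each goes over Resource S with a 0.2–0.6 M NaCl gradient in 25 mM HEPES pH 7.0 plus reductant. I will pause at the first peak for five column volumes and verify by EM class averages that it holds open rings.

Next I will compare open pools at equal ring concentrations, remeasuring affinity and annealing 70-mers in magnesium with and without RPA. A deletion that recovers its response leaves my shortlist. I want one whose open rings work normally alone yet still respond abnormally to RPA, and I will test its RPA binding directly before nominating it.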